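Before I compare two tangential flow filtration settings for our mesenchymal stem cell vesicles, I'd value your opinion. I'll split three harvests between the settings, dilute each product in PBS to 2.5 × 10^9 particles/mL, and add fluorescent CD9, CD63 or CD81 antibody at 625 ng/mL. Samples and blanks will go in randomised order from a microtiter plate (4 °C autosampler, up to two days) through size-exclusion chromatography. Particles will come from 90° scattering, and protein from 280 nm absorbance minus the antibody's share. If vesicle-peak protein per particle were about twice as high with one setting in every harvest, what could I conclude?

The wait in the autosampler is the first thing I considered, since dilute vesicles can stick to plastic, aggregate or deteriorate over two days. To produce your result, though, that would have to shift protein per particle twofold and favour the same setting in every harvest. Both products sit cold at the same particle concentration, and randomised injection spreads any drift across them. Losing whole vesicles also lowers both signals together. I would expect some added scatter, which plotting the ratio against injection time would reveal.

Particle size also matters, because larger vesicles scatter disproportionately at 90°, and scattering contributes to apparent absorbance at 280 nm. However, larger vesicles also carry more protein, which partly offsets this. As a rough estimate, you would need a 25–40% diameter shift, or substantial aggregation, to move the ratio twofold. That is unlikely for split harvests if both settings retain the vesicles, and it should show up as a marked difference in scattering between samples diluted to the same count.

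Finally, the absorbance will be small, so the antibody correction could matter. But free antibody elutes after the vesicles, and even a hundred bound IgG molecules per particle amount to only about 60 ng/mL. An error in subtracting that share is unlikely to create a twofold difference across all three antibodies, provided the peaks stand clear of your blanks.

You could reasonably conclude that the filtration setting changes the product, with one leaving about twice as much protein per particle in the vesicle fraction. The likeliest explanation is poorer removal of associated or co-eluting protein, making the lower-ratio product purer by this measure. Similar tetraspanin fluorescence per particle would support that reading. The ratio alone would not show more cargo inside each vesicle or greater potency.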